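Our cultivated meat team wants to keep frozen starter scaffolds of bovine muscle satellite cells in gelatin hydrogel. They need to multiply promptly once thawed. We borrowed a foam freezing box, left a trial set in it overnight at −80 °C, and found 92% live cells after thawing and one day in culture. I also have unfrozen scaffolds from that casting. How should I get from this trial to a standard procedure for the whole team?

Base the procedure on a temperature trace from inside the box. One box sold for 1 °C/min may cool in a third of the time another takes, and cells that look alive after a day may never multiply.

Seat a probe rated for −80 °C in a vial holding your usual volume of freezing medium. Pack the box normally, close it tightly around the lead, and include any prechilling. Take readings every two minutes until they level off, on about four occasions. The stretch from −10 to −40 °C should last around half an hour. If it is much shorter, insulate further or replace the box, and repeat. Then standardize the load, starting temperature and freezer location, taking the minimum hold from the slowest trace.

Evidence from other cells may not carry over to yours, so test fresh pilot scaffolds against unfrozen partners 24 and 96 hours after thawing. Look for a steady dead fraction, spreading, accumulating VEGF and rising cell totals. Calculate totals as density times scaffold volume, because contraction alone crowds cells together.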